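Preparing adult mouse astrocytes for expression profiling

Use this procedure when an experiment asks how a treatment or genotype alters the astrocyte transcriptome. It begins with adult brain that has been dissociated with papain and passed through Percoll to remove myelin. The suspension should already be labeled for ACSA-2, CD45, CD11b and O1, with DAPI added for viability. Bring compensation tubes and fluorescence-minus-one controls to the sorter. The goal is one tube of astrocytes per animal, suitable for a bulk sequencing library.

1. Remove dead cells, doublets and anything positive for CD45, CD11b or O1. This keeps out weakly stained oligodendrocytes and myeloid cells that capture antibody through Fc receptors.

2. Split the remaining ACSA-2 signal into high and intermediate populations. This is the decisive step. The staining control shows only where background ends, and the intermediate events above it contribute RNA from neurons as well as endothelium. Poor neuronal survival is no safeguard, because a piece of cytoplasm can hold transcripts while offering DAPI no nucleus to stain.

3. Plot forward against side scatter for each population. Intermediate events have their own pattern, so move the dividing line until that pattern is largely absent from the high gate.

4. Test the line before committing experimental animals. Measure astrocyte, neuronal and endothelial markers by qPCR in high events, high and intermediate events together, and starting suspension. Narrow the gate if either contaminant persists. The supporting evidence is a small set of markers in adult whole brain and gives no standard contamination percentage.

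5. Collect the high population alone, under one rule for all groups. Some dim astrocytes may be lost, so repeat the test whenever age, region, enzyme or disease changes.

6. Confirm purity in log2 transcripts per million, so that gene length does not distort comparisons. Set Aqp4, Slc1a2 and Aldh1l1 against Tubb3, Dcx, Reln, Snap25 and Syt1 for neurons, and Tie1 and Pecam1 for endothelium. Add Mog for oligodendrocytes, Pdgfra for precursors and Pdgfrb for pericytes. All the contaminant panels can be very low even without a CD31 antibody.

7. Audit older, wider sorts before reusing their data. Calculate intermediate events divided by total collected events for each sample. An association with group or contaminant expression means that neuronal and vascular differences need separate confirmation.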